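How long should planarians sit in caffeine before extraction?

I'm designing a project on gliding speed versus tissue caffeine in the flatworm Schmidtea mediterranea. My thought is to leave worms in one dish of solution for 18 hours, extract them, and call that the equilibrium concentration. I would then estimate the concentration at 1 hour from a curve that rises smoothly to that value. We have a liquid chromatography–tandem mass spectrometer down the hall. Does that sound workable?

Measure the 1-hour value directly. Your curve forces it to be below the overnight value, and soaked animals don't always behave that way. For example, AB zebrafish larvae, 6–7 days old, lose about two-thirds of their whole-body valproate between 1 and 18 hours while still in a 5 mM bath of the sodium salt. Even at 1 hour they have only a few percent of the outside concentration.

That result isn't consistent across labs, and caffeine in flatworms needs its own check. If it also declines, you would underestimate early exposure and could get the relationship with speed backward. I would do this:

1. Match worms for size and time since feeding. Set up 1-hour and 18-hour soaks that end together, at your normal culture temperature.
2. Measure gliding after each, alongside worms kept in plain medium for the same period.
3. Collect three pools per soak. Six animals per pool works for zebrafish larvae, but let your instrument's sensitivity set the number.
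4. Wash every pool thoroughly in the same way. Also dip some worms in caffeine and wash them straight away, to see how much travels on the surface.
5. Extract the pools and run them against standards made in untreated worm extract. Normalize to tissue mass.
6. Measure the caffeine and pH in the leftover baths, and inspect the worms for damage.

If the dipped worms give a sizable signal, improve the wash and repeat. A 15-second rinse in 1% bovine serum albumin is the first thing I'd try, though I'm borrowing it from fish. If the bath changes or the worms look ill, buffer it, refresh it or use less caffeine, then repeat.

Once you have a clean run, keep the overnight soak if tissue caffeine holds or climbs. If it drops, use 1 hour for your higher level, and extract worms at every time you score gliding.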